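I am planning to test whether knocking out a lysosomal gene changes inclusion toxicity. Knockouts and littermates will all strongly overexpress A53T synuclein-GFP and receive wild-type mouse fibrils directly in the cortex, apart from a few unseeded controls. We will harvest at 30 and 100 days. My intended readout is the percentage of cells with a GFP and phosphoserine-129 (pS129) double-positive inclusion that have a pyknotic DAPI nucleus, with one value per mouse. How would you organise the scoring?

Compare genotypes within each cell type and harvest, and calculate pyknosis both with and without the pS129 requirement.

Cell identity matters greatly with your dates. In these mice, about half of inclusions are neuronal before 50 days, while about 90% are astrocytic afterwards. Neurons have a median survival of about a week after forming an inclusion, against over 80 days for non-neuronal cells. Fixed sections omit cells already cleared, so a reassuring pooled value at day 100 can conceal heavy neuronal loss.

The double-positive rule may also undercount death by excluding a small group of pS129-negative inclusions, often in pyknotic cells.

1. Stain for NeuN, GFAP and Iba1 to identify neurons, astrocytes and microglia, using several panels if necessary.
2. Set thresholds for intense, compact GFP on your unseeded transgenic controls.
3. Mark inclusions with genotype and pS129 concealed.
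4. Record each cell's pS129 status, nuclear shape and identity.
5. For each mouse and cell type, calculate the pyknotic fraction among all marked cells and among pS129-positive cells. The requirement lowers it by q(a − b), where q is the negative share and a and b are the pyknosis rates in negatives and positives. Even a small q matters when pyknosis is otherwise rare.
6. Test the negatives with an amyloid dye spectrally separate from DAPI and GFP, and inspect whether they sit inside microglia or other engulfing cells. Counting debris or non-fibrillar GFP would inflate your toxicity estimate.
7. If the negatives bind dye, are not engulfed and raise the estimate, first try defining inclusions by GFP morphology, with pS129 recorded afterwards. If the estimates agree, retain your original definition.

Present both estimates, with unconfirmed negatives listed separately, and make the genotype comparison for neurons apart from that for astrocytes.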